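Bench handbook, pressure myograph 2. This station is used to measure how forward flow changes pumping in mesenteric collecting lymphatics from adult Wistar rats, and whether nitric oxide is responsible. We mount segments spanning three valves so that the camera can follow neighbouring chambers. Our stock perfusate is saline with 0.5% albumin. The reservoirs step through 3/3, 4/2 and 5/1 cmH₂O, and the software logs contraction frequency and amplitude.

Healthy segments with three or four valves rarely slow at these gradients in stock perfusate, probably because shear is too low.

1. Add 1 mM L-arginine to the luminal solution, including tubing and pipettes, because this nitric oxide precursor makes most long segments respond. Report the inhibition as enhanced.
2. Reserve 100 µM bath L-NAME for separate, unsupplemented vessels, because arginine often defeats it.
3. Test native nitric oxide dependence before and after L-NAME in two-valve segments, because these usually respond unaided.
4. Pilot this station first, because the evidence is limited.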